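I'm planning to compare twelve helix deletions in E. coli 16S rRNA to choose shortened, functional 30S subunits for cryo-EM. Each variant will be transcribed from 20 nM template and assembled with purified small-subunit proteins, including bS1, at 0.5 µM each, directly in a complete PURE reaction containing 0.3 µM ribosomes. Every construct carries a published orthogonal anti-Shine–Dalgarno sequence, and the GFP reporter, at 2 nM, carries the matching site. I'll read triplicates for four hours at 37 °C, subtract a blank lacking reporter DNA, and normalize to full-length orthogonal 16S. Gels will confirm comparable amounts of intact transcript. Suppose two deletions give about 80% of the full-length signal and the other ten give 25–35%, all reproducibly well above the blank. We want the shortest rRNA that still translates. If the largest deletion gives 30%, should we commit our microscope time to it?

The value of that 30% depends on which ribosomes made the GFP. Your gels will make unequal transcription or degradation an unlikely explanation for the differences, and reproducible triplicates take care of noise. Transcribing 16S draws on the reaction's resources, but similar amounts of transcript should impose a similar burden throughout.

However, every well also contains 0.3 µM mature, wild-type ribosomes. An orthogonal binding site makes them initiate poorly on your reporter without excluding them, since E. coli ribosomes can initiate with little Shine–Dalgarno pairing, helped by bS1. How much they leak in PURE differs between labs, and some detect no leak at all. Meanwhile, your new subunits are capped at 0.5 µM by the added proteins, and unmodified 16S transcripts assemble inefficiently, so the active concentration is probably far lower. Weak translation by many native ribosomes could therefore rival good translation by a few new ones. A blank without reporter DNA makes no GFP from either source, so subtracting it leaves all of that leakage credited to your variant.

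Now consider the pattern. Would ten different helix deletions each damage the subunit by almost the same amount? They might share an assembly bottleneck, but it is simpler to suppose that all ten are inactive and sit on a common background. If that background is 30%, your largest deletion contributes nothing, while the two best retain 50 parts out of 70, or about 70% of full-length activity. You could spend the session imaging misassembled particles, or solve a structure and wrongly call it functional.

You can measure that background in an afternoon. Run the reporter and added proteins with a full-length orthogonal 16S carrying an inactivating decoding-site mutation, alongside your reference and deletions. This preserves the transcriptional load and the competition for proteins, while leaving the native ribosomes to make the GFP.

I think the cluster is probably background, although these data cannot exclude a little real activity. So don't commit the microscope time to the largest deletion. Plan around the shorter of the two 80% variants, and reconsider only if a shorter construct clearly exceeds the inactive control.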